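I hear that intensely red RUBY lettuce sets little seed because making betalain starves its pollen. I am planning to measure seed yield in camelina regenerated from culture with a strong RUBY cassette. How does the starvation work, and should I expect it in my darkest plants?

Starvation is only a hypothesis. Deep red lettuce regenerants do self poorly despite yellow pollen, and they fail as fathers while setting seed with wild-type pollen. That establishes a male defect without explaining it. Pigment cost could be responsible, but so could broadly weak fertility in strong expressers recently out of culture.

Your camelina needs its own test. Track survival, and count seed from about ten early selfed and ten wild-type-pollinated flowers each on several dark and green plants. Meanwhile, keep paler lines and give the darkest wild-type pollen.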